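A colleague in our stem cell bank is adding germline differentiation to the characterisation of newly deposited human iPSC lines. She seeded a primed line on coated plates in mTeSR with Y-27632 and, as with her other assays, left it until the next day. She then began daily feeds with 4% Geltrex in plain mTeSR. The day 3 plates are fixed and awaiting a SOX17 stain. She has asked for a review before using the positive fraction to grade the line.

These plates cannot support a grade, because the overlay began a day after seeding. That schedule steers even capable lines towards epiblast-like cysts or amniotic tissue without germ cell-like cells. An overlay at about 2 hours produces mixed colonies in which amnion-like cells induce germ cell fate in adjacent cells. A negative result here could therefore condemn a good line, and repeating it at another density or on a thicker gel would not help.

She should begin a fresh run in the morning.

1. Treat the plates with 1% Geltrex at 37°C for an hour or longer. A gel bed is unnecessary.
2. At 08:30, seed dissociated cells at 30,000 cells/cm² in mTeSR plus 10 µM Y-27632, and incubate at 37°C.
3. At 10:30 that same morning, carefully exchange the medium for mTeSR with 4% (v/v) Geltrex, combined while cold. Keep 10 µM Y-27632 in it to protect the newly plated cells.
4. At 08:30 the next day, drop the inhibitor and supply new overlay.
5. Continue with freshly made Geltrex medium each day, avoiding inhibitors of BMP, WNT or TGF-β/NODAL signalling.

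The readout also needs strengthening, because endoderm expresses SOX17 too. She should stain TFAP2C, SOX17 and NANOG together and report triple-positive cells as a share of all cells. A few percent, in small clusters, is reasonable on day 3. Irregular cysts are encouraging, and mesoderm-like cells are no cause for concern.

Extra wells can confirm that ISL1-positive cells are present at one day and that SOX17-positive, ISL1-negative cells follow about half a day later. One well given 500 nM LDN193189 over the first two days will serve as a negative control.

The ideal delay remains uncertain, so each new deposit or Geltrex lot warrants parallel overlays at 2, 12 and 24 hours, judged by day 3 staining. The bank's record should claim only early germ cell-like differentiation, as gamete formation has not been shown.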